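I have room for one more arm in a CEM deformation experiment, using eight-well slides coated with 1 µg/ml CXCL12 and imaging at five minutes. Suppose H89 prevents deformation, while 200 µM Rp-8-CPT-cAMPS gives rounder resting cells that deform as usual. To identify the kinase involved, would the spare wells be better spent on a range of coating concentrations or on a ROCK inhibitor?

Best answer: In your scenario, a competitive inhibitor acts at rest and loses its effect upon stimulation. That pattern can arise whenever a stimulus increases the substance the inhibitor has to keep off its target.

For Rp compounds that substance is cAMP, which CXCL12 quickly elevates in CEM cells, partly by way of calcium and in spite of Gi coupling. The antagonist is probably being overrun. H89 does also inhibit ROCK, but a ROCK inhibitor could alter shape whether or not PKA contributes, tempting you to discard PKA wrongly.

Spend the wells on coatings, because the antagonist that fails at 1 µg/ml reduces deformation at 0.3 µg/ml. Keep it at 200 µM for 30 minutes, check that vehicle-treated cells still respond on the lighter coat, and measure each group's change in roundness from its own resting value. Do this before pursuing H89's other targets.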